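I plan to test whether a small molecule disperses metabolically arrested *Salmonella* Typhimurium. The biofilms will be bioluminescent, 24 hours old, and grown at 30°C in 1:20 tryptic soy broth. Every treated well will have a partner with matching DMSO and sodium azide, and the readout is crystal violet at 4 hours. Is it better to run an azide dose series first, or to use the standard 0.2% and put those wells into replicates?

Most people would worry about DMSO loosening the film, but your matched wells cover that. I would look harder at using a standard treatment as a zero without measuring it.

Something that has been turned down can still do plenty, given enough of it or a responsive enough system. Immunologists meet this with antibodies stripped of their sugars, which look inert in binding tests yet direct natural killer cells to kill at high doses. Possibly many weak contacts add up, or a trace of intact antibody remains.

In your wells, partly inhibited bacteria could still respond to the molecule and leave. You would call its action independent of metabolism, and extra replicates would only make you surer of the mistake.

Run the series. These biofilms need about 6% (w/v) azide for 2 hours to go dark, thirty times your standard, for reasons that are not established. Cover 0.5–10% alongside azide-free wells, reading light every 15 minutes, ideally overnight. Pick the lowest dose that keeps the signal at background, and maintain it during treatment. At 6%, biomass stays intact and inhibition is reversible, so include washout wells: if the molecule needs active cells, dispersal should stop under azide and resume without it. This much azide is potentially lethal, so weigh it in a hood and rinse it away before adding any acid.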